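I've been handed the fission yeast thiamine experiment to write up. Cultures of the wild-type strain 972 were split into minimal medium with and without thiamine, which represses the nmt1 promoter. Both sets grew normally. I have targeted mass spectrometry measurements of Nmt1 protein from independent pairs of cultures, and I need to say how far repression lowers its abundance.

An untreated culture represents normal only if building the strain left the measured trait intact. Had we put another gene under the nmt1 promoter, it might already function poorly without thiamine, despite healthy growth and transcript levels, and I would need wild type and a native-promoter add-back. But this is nmt1 itself in 972. Nothing was replaced, so my untreated cells are the wild-type baseline. I'll normalize to total protein, divide treated by untreated within each pair, and report the geometric mean with its confidence interval.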